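A cell biologist would naturally assume that a "transfer-deficient" ATG2A mutant lacks only lipid transfer. But this protein also tethers membranes together, and such mutants can tether poorly. When they fail to rescue cells, transfer receives all the credit. In general, disabling something shared makes the targeted function look more necessary than the evidence allows.

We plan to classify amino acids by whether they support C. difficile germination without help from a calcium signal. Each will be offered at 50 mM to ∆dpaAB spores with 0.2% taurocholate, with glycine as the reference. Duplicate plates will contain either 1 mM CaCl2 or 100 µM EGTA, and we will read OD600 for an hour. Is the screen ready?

The classification assumes that one treatment removes exactly one function. If it removes two, failure cannot be assigned to either.

| Role | ATG2A | Spores |
|---|---|---|
| Intervention | Mutation | EGTA |
| Intended loss | Lipid transfer | Calcium signal |
| Additional loss | Tethering | Trace calcium function |

The last entry comes from spore biology: germination appears to need low-micromolar calcium, probably as a cofactor. Even glycine would be misclassified as needing the signal, and other amino acids might be too.

Calcium's roles, unlike ATG2A's, can be separated by dose. Before running the screen, replace the EGTA plate with untreated buffer containing no added calcium, so that the trace background remains. Test depletion on another plate, using glycine and 0–50 µM EGTA. At the lowest dose that largely blocks germination, often near 5 µM, compare no addition, EGTA, equimolar CaCl2, and both. At least partial rescue supports a trace requirement, provided that the calcium alone does not stimulate.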